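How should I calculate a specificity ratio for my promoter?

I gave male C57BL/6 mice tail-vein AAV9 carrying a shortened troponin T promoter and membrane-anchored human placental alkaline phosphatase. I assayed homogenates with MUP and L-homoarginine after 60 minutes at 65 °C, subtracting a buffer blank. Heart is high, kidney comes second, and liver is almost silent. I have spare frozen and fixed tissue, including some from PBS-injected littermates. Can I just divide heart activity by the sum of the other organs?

That ratio could make a specific promoter look leaky, because much of the denominator may be the kidney's own enzyme. Mouse kidney homogenates can retain high endogenous phosphatase activity despite the heat step and L-homoarginine. Your buffer blank contains no tissue, so subtracting it removes none of this. Consider the kidney value probable background while you do the following.

1. Most importantly, assay every organ from several PBS littermates in the same run as the treated samples. Only control kidney can reveal the kidney baseline.

2. Turn slopes into enzyme amounts with a placental phosphatase standard curve and normalize to protein. For each organ, calculate net activity = treated mean − PBS mean, with a confidence interval. A wide kidney interval can hide weak expression.

3. Stain your fixed organs histochemically, both whole and in sections. Include PBS tissue and a known positive.

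4. Read the two results together. If both groups' kidneys are similarly high and unstained, leave kidney out of the ratio and state why. Call it renal expression only if treated kidneys exceed controls and staining or reporter mRNA agrees. Signals in organs with low PBS readings still count.

5. If the control tissue proves unusable, report kidney as unresolved. Explain that endogenous heat-stable activity has been reported there, so your reading neither demonstrates nor rules out expression.

6. Run vector genome qPCR on the liver and other silent organs. Genomes without expression support promoter restriction. If genomes are absent, the promoter was never tested in that organ.

Restrict your conclusion to intravenous AAV9 at your dose, since other delivery conditions may reveal expression elsewhere. Also, do not look for a standard kidney correction to borrow. The evidence comes from small groups of male C57BL/6 mice, and it establishes neither the size of the background nor the enzyme responsible.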